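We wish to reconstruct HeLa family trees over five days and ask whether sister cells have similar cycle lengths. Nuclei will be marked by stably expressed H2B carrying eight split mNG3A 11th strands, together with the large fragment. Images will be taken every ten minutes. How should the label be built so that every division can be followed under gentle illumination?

Unbroken lineages require detectable nuclei, and signal is roughly label brightness times light dose. Gentle imaging therefore requires brightness. Native repeats supply little: on HeLa H2B, four give about four-thirds the signal of one.

So change the repeated unit. Swap every Asp-Met-Met tail for one or two aspartates, with or without tyrosine 12. Compare eight-copy versions with the native array, normalized to a co-expressed fluorophore. Stably expressed, the best is about nine times brighter, allowing much less illumination. Track the lineages with the brightest variant that forms no aggregates.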